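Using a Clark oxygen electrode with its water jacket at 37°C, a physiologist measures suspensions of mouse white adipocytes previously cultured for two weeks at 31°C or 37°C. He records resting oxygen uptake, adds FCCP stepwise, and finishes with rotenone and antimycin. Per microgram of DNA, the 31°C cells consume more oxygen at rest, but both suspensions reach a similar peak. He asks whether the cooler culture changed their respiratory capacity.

**1. Do the matching peaks establish equal capacity?**

They do not. A 37°C chamber preserves the basal increase of cool-adapted adipocytes but can erase their lead under FCCP, making their reserve look spent.

**2. What should he measure next?**

He should run fresh suspensions of both cultures at 31°C and 37°C, recalibrating the electrode for each, and compare background-subtracted peaks within each temperature.

**3. What would reveal a concealed gain?**

The adapted cells would lead at 31°C, with that lead shrinking at 37°C. He should test this interaction between culture and chamber temperature.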